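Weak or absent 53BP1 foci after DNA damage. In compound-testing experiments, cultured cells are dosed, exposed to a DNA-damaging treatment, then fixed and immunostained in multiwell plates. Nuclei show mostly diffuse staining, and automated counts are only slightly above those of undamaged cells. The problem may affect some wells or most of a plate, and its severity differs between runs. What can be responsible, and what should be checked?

My first suspect is inconsistent fixation or staining, since severity varies between wells and runs. 53BP1 is abundant throughout the nucleus, so its soluble pool easily masks foci. Use fresh 4% formaldehyde for 10 to 15 minutes, permeabilize with 0.2 to 0.5% Triton, titrate the antibody, and never let wells dry. A minute or two of cold Triton extraction before fixation improves contrast, but can detach cells.

Next comes inadequate damage or poor timing. Bleomycin and neocarzinostatin lose activity with handling, dispensers miss wells, and etoposide foci fade after washout. Use fresh aliquots and fix at a consistent interval, typically one hour after 2 Gy.

If failure follows particular compounds, it may be real. ATM inhibitors suppress recruitment, as do proteasome and ubiquitin E1 inhibitors, because 53BP1 needs RNF168-dependent histone ubiquitylation. Like proteasome inhibitors, p97/VCP inhibitors given before damage can suppress new ubiquitylation, probably by depleting free ubiquitin. This may not hold in every system, so check those wells with the FK2 stain below and blot parallel wells for free ubiquitin. Mitotic cells also lack foci. If vehicle wells fail too, check dispenser carryover and keep DMSO at or below 0.5%.

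Inspect the raw images first for poor focus, saturation or missed spots, and map failures by row, edge and compound. Then costain for γH2AX, with damaged vehicle controls scattered across the plate. If both markers are weak, suspect damage delivery, general staining or upstream kinase inhibition. Strong γH2AX with diffuse 53BP1 points to its staining or ubiquitin signaling. Preserved MDC1 foci with loss of conjugated ubiquitin (FK2) foci support the latter.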